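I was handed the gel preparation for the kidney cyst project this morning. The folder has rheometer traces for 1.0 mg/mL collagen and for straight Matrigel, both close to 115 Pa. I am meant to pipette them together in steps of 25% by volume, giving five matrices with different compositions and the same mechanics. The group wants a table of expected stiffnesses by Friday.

I can't just copy 115 Pa down the column. At half Matrigel I have only 0.5 mg/mL collagen, which alone would keep a quarter of its stiffness or less. Fibril connections dwindle too, and half-strength Matrigel is unlikely to compensate. I'll pencil in "about unchanged" at 25% and "below both pure gels" at 50% and 75%. That forecast has little evidence behind it, and our lots may differ, so I'll measure G′ on three gels per blend at 1 Hz and 1% strain before anyone calls them matched.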